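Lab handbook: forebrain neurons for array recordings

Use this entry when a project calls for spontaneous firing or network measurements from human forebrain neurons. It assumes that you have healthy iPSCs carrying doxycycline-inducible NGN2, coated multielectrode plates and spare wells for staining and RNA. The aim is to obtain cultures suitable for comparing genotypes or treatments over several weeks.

1. Pattern for six days with 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2 before starting doxycycline, because NGN2 alone specifies forebrain poorly.
2. After two days of induction, replate in standard Neurobasal with retinoid-free B27. Using Neurobasal Plus/B27 Plus now would drive even patterned cells toward posterior fates.
3. Wait one week before feeding with Plus. By then it supports strong firing with little effect on identity.
4. Confirm high FOXG1 and TBR1 and low HOXA1 a week later, since neurons of the wrong region also fire.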